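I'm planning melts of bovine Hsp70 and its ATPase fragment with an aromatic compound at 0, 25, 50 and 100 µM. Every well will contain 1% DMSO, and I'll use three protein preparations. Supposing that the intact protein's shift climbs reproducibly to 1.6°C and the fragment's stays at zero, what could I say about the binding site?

Solvent effects would be most people's first concern, but your DMSO is constant. What I notice is that you vary the amount of one agent and never its identity. Any burden that comparable agents impose will then look unique to yours. Flies overproducing a protein in clock cells can change their daily activity, but so can flies making an unrelated one, possibly from the load alone. Your load is probably weak coating of hydrophobic surfaces, which could masquerade as a pocket outside the fragment.

You could claim only a domain-dependent interaction, because detergent can give the same 1–2°C pattern, and nonspecific binding can be reproducible and dose-dependent. Add CHAPS at matching concentrations to both constructs. The effect isn't seen everywhere and can be negative, so establish its sign and size yourself. Before naming a site, require saturation by surface plasmon resonance and check stoichiometry by calorimetry, subtracting dilution heats.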